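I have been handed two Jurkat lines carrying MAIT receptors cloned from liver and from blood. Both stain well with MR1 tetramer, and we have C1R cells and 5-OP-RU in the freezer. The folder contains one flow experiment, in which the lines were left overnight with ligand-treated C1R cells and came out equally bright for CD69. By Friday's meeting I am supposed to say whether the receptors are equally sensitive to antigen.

That overnight plate cannot settle it. CD69 builds towards a ceiling, so by morning a weak receptor may have drawn level with a strong one. Even a tenfold sensitivity gap could be hidden at a single dose. Above all, I need to stop my cocultures at about 4 hours.

First I'll check that surface CD3, and tetramer binding relative to CD3, are comparable. Each well gets 100,000 Jurkat cells and 50,000 C1R cells treated with 0.0001–1 nM 5-OP-RU, in triplicate. I also need vehicle wells, receptor-negative Jurkat cells and plate-bound anti-CD3. The anti-CD3 wells must stop at 4 hours too, or a generally sluggish line could pass as normal.

I'll record CD69 intensity and percentage positive on live CD20-negative cells. Provided the anti-CD3 responses match, I'll report the weaker receptor's required dose divided by the stronger one's for the same response.

Four hours rests on limited evidence, so I'll pilot 2, 4, 6 and 20 hours to confirm that the stronger line is above background and still climbing. If the lines tie, I'll sample earlier before calling them equivalent.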